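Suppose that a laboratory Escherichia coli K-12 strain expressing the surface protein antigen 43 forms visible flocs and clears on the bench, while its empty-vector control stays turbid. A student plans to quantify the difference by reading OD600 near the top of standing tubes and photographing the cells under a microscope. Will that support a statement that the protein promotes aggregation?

It will. Settling becomes an insufficient test when it shows no difference and someone takes that to mean a protein does nothing. A strain of Photobacterium damselae illustrates the danger: either of two adhesins makes its centrifuged pellets slower to disperse, although standing cultures and biofilm stains reveal no change. Negative results in those assays call for rolling pellets and following the release of cells.

Here the expressing culture already flocculates and clears. The effect appears in the very assay the student proposes, and no conclusion depends on an absent signal.

Bring both cultures to the same density in the same medium, mix, and stand equal volumes in identical tubes. At regular intervals, sample from a fixed depth without stirring up the sediment. Divide each OD600 by its starting value and plot the fraction remaining against time. Repeat with independently grown cultures, and use the micrographs to confirm that the sinking material consists of clumped cells.

The student should proceed with the settling assay and report the difference as aggregation.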